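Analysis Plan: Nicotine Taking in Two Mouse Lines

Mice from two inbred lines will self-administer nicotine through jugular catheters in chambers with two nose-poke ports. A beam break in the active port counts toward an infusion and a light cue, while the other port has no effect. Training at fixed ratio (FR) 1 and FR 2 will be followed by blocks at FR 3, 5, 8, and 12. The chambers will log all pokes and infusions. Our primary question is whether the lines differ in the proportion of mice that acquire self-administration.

The usual approach classifies animals at the end of FR 2 and removes all failures. Its flaw is that a mouse can take substantial nicotine while poking both ports, possibly because cheap infusions give it little reason to choose. If one line develops a port preference later, removal makes that delay look like a failure to acquire. We will instead apply these rules to both lines.

1. Each line will have concurrent saline controls with identical cues and schedules. These will set the intake threshold, since a published cutoff may not reflect drug-free poking in our chambers.
2. Beginning at session three, we will score rolling three-session windows. Discrimination requires mean active pokes of at least twice mean inactive pokes. Intake requires mean infusions above the upper 95% confidence limit of the matching saline mean, calculated as mean + t × SD/√n for n controls and n − 1 degrees of freedom.
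3. We will test patency after FR 2 and exclude catheter failures.
4. Mice meeting both criteria will advance. Crucially, so will mice meeting intake alone.
5. The latter will become late acquirers, with their demand data retained, if they average 2:1 over any three consecutive escalation sessions. Intake will not be rescored, because higher prices reduce it.
6. Mice with low training intake and mice that never discriminate will be non-acquirers.
7. We will report acquisition after FR 1, after FR 2, and including late acquirers. Conclusions about speed will use the early classifications.

As checks, we will tabulate the criterion each mouse failed, analyze demand with and without late acquirers, and compare intake in all mice and in acquirers alone. Scoring saline mice on both criteria will gauge false positives.

Support for these rules is slim and comes from rats pressing levers. Higher ratios also coincide with more practice, exposure, and age, so we will not attribute late discrimination to price alone. A nonsignificant line difference will not be read as equivalence.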